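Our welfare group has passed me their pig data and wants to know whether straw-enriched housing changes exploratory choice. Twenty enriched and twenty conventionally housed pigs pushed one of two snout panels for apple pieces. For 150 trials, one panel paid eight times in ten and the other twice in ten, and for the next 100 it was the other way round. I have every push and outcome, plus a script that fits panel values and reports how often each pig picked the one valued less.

Values can be relearned quickly after a reversal, while habits fade slowly. With two panels, the one a pig now values less is usually the one it has been pushing all along. If housing strengthens habit, this script will report more exploration even when there is none extra. I could trim the trials before the values cross, but habit may run on for dozens more. Separate learning rates for good and bad surprises wouldn't remove it either.

So I'll start by identifying each pig's old favourite from the first 150 trials and extracting Q for both panels before each push.

Next I need two post-reversal proportions, each with its denominator: old pushes among trials where old is valued lower, and new pushes among trials where new is valued lower. Habit contaminates the first. The second goes against habit, though it will be thin and could just mean quick relearning.

My most useful simple check is the lower-value rate on the pre-reversal plateau, where habit and value line up. Pigs that are generally more random should score higher there as well as later. If the only excess is on the old panel after reversal, particularly in strings of pushes without apple, I'll suspect habit or slow relearning.

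Then I'll model all 250 trials. Each panel gets a trace starting at zero, H ← H + η(c − H), with c = 1 if pushed and 0 if not. The choice rule is P(old) = logistic(βΔQ + κΔH), both differences being old minus new. Smaller β means more randomness, and larger κ means more habit. I must let η be estimated, since remembering just the last push would miss a slow habit. I'll cross-validate hierarchical fits that let housing affect β, κ or learning rates.

None of this is a proven correction. I'll finish by simulating herds on this exact schedule, differing only in κ and then only in β, and putting both through everything above. If I can't tell them apart, the group gets a "lower-value choice rate" and both explanations. Either way, habit here means only a reversible bias. Claiming that the pigs push regardless of wanting apple would take a devaluation test.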